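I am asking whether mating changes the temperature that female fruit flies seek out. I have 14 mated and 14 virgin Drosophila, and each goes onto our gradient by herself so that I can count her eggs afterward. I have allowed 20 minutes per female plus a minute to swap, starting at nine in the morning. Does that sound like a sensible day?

Preference values arise when a fly walks along the gradient and settles, which takes a lone fly only about three minutes. Record the temperature under each female once, at that point. Twenty-minute waits add little and would spread testing over nearly ten hours, while preference rises with time of day. At four minutes including the swap, all 28 fit within two mid-afternoon hours. Alternate mated and virgin females. The timing has had limited testing, so first compare 3, 10 and 20 minutes in spare females, looking for drift large enough to matter.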